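# Add enzymes to nanoparticles in pathway order

When His6-tagged multimeric enzymes cross-link semiconductor nanoparticles into clusters, adding them in pathway order gives higher cascade flux than premixing, while reverse order gives lower flux. Pathway order is the best bet and costs about an hour for seven enzymes. Results differ between labs, however, so check the gain and its size in your system.

Premixing also changes timing, mixing and when the particles go in, so that comparison isn't like-for-like. Timing alone cannot explain the ranking, because reverse order takes just as long as pathway order.

Order may determine where enzymes sit in a cluster, and so how well they pass along intermediates. Alternatively, it may determine which enzymes get the limited particle surface, which matters because binding speeds some of them up.

Assemble a cascade of N enzymes as follows.

1. Choose enzyme ratios by simulating the cascade with kinetic constants measured on the particles. This can nearly double output.
2. Start with buffer and particles. With nanoplatelets, add them all now. With quantum dots, add 1/N of the total before each enzyme, which improves flux further.
3. Add the first enzyme, mix gently, and wait 10 minutes, a workable interval. Repeat in pathway order.
4. Give all preparations the same final incubation, at least 3 hours at 4 °C in the dark, then add substrate and cofactors.
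5. Avoid vigorous shaking during the assay, because it lowers flux. Mixing for 3 seconds before each once-a-minute reading is workable.

Titrate the particles at fixed enzyme concentrations. With about 60 nM total enzyme, expect roughly eightfold more product after seven hours as quantum dots rise from 0.63 to 25 nM. Start nanoplatelets near 1.25 nM and nickel-NTA-coated gold particles near 5 nM. An excess of either reduces flux, and the best amount may shift with enzyme concentration.

The order effect holds for seven E. coli glycolytic enzymes at nanomolar concentrations, 30 °C and about pH 8. The advantage over premixing applies to CdSe/ZnS nanoplatelets, and the gain from portioning applies to 4 nm quantum dots. Check before relying on either with other particles or cascades.

Anyone adopting the method should compare pathway-order, reverse, premixed and portioned-particle assemblies, using three independent preparations each, matched amounts and incubation, and a particle-free control. The simpler premix remains the right choice if no ordered method beats it by more than the variation between preparations.

By default, start with the particles and add enzymes in pathway order, 10 minutes apart, supplying quantum dots in equal portions before each enzyme.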